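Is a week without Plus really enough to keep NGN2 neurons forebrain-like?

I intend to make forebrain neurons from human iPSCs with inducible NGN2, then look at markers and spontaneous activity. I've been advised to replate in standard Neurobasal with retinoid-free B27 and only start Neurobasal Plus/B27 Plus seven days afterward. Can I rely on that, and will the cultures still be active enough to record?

Yes, provided you pattern the cells first. The wait largely prevents the posterior shift that immediate Plus causes, and you still end up with active cultures. Two weeks after replating, you can expect FOXG1 staining in roughly eight of ten neurons, and TBR1 in a comparable proportion.

Skip the wait and posterior genes like HOXA1 rise strongly while TBR1 mRNA falls, even in patterned cells. Those neurons fire too, which is why the mistake is easy to miss.

The advice protects an identity that you have to establish beforehand, since unpatterned NGN2 neurons make little of either forebrain marker. It also applies to both Plus products, because it isn't known which one carries the cause.

So treat your iPSCs with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, and follow that with 48 hours of doxycycline at 2 µg/mL. Replate in the standard, retinoid-free medium you were told to use, stay with it for every feed that week, and change to Plus on day seven.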